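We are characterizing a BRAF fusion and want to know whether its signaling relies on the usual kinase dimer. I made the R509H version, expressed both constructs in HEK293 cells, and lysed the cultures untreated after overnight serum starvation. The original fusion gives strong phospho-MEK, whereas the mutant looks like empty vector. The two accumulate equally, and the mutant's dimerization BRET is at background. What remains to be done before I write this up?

What remains is routine quantification. R509H needs extra care when the response being tested is induced by an inhibitor, since the substitution can weaken that inhibitor's binding and make low occupancy look like a need for dimers. Your cultures were untreated and you are measuring basal signaling, so there is no drug occupancy to compare. The standard mutant analysis applies.

Run the fusion, its mutant and empty vector together from at least three independent transfections, with exposures in the linear range. Divide phospho-MEK by total MEK in every lane, and express each value relative to the original fusion on the same blot. Plot the individual repeats with the mean and its uncertainty. Include the expression blot and the BRET data, because they show that the protein is present and that the substitution disrupted pairing in this particular fusion.

If the pattern holds, report that basal MEK phosphorylation driven by the fusion requires an intact dimer interface in these cells, which supports the view that it signals as a dimer.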